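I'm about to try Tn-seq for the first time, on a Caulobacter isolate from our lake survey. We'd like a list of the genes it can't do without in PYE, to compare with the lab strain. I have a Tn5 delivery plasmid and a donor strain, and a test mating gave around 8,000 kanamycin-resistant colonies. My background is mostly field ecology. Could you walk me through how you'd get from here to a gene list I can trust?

Scale up to about 200,000 colonies, sequence the transposon junctions, and look for genes lacking insertions. Your 8,000 would give only about two hits per gene, leaving many empty by chance.

- Sequence and assemble your isolate's genome, ideally with long reads, because mapping to the lab strain will mislead you.
- Check about 20 test colonies by PCR for Caulobacter identity, transposon presence and backbone absence. Confirm that recipient-only and donor-only controls don't grow on selection.
- Run about 25 matings as two independent pools, keeping them short to limit siblings.
- Plate on PYE with about 25 µg/mL kanamycin at 30 °C. Counterselect by omitting DAP for a DAP-dependent donor, or with 20 µg/mL nalidixic acid if your isolate resists it.
- Scrape after about three days, freeze glycerol aliquots and extract DNA without regrowth, which loses slow growers.
- Have a facility experienced in Tn-seq prepare junction libraries, aiming for 10 million reads per pool.
- Call essentials with Bio-Tradis or TRANSIT's Tn5Gaps, ignoring the last 10% of each gene and marking very short genes uncertain.

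Trust the list when both pools agree, unique insertions average one per 30 to 40 bases, and most ribosomal protein genes come out essential. If insertions are sparser, add matings. Compare orthologues with Christen and colleagues' 2011 list of roughly 480 essential genes, and test interesting differences by targeted deletion.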